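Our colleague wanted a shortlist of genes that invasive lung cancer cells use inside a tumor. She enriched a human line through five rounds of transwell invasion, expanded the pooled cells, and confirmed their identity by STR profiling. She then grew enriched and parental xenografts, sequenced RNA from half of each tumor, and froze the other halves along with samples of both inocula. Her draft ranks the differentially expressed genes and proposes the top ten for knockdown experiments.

Review: The shortlist depends on the enriched tumors being made of the selected cells, which has not been shown. Pooled enrichment carries parental-like cells along, and the mouse may favor them so strongly that the RNA comes almost entirely from their descendants. STR authentication cannot exclude this, because both populations come from one line.

Before ordering knockdown reagents, she should compare the saved inocula by DNA-content flow cytometry, sort any distinct peaks, and profile their copy number separately. If a peak distinguishes the selected cells, she should calculate its fraction in the injected batch and in DAPI-stained nuclei from each frozen tumor, excluding doublets and mouse stroma. A population-specific copy-number change should then confirm ancestry, since chromosome loss can also move a peak.

Only tumors dominated by the selected population can support the proposed reading of the bulk RNA. If that population has largely vanished, she should purify it, retest invasion, and implant it alone. If no marker can be found, the list describes tumors from a mixed line whose contributing cells are unknown.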